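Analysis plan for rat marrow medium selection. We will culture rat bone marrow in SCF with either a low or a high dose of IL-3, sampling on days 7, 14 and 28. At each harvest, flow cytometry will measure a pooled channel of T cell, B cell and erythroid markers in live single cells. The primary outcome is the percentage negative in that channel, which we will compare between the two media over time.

Mast cells are expected to accumulate and bind antibodies nonspecifically. A fluorescence-minus-one (FMO) gate cannot account for this, and would make whichever medium favors mast cells look more lineage-positive.

Each medium and harvest will therefore have a full stain, an FMO, and a full panel with lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. All will receive heparin with Fc block before staining, and a second isotype tube will omit heparin. We will use the lowest dose that brings isotype staining near the FMO without weakening fresh marrow positives.

The boundary will be the treated isotype tube's 99.5th percentile, provided fresh positives clear it. The artifact will be estimated as the isotype percentage above the FMO boundary minus the FMO percentage. Lineage-negative cells will be reported separately by FcεRIα status.

These settings are unvalidated and rest on qualitative mouse evidence. We will check that the excess events are FcεRIα-positive and fall with heparin, and otherwise investigate dead cells, antibody excess and compensation.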